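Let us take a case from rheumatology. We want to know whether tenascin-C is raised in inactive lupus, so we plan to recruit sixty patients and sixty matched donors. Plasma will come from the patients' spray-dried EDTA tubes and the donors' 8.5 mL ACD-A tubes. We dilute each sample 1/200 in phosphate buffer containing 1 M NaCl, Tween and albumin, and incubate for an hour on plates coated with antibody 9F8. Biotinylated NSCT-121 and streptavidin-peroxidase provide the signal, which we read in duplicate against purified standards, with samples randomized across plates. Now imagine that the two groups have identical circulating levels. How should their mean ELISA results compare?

The patients should read higher, by roughly 30%, even though their circulating levels are the same as the donors'.

The difference arises in the collection tubes. Spray-dried EDTA adds essentially no volume, whereas a standard ACD-A tube holds 1.5 mL of liquid to receive 8.5 mL of blood. That liquid stays almost entirely in the plasma. At a haematocrit of about 42%, we have some 4.9 mL of plasma becoming 6.4 mL, so each donor sample contains roughly 77% of its true tenascin-C concentration. A true level of 100 units would read near 100 in a patient and near 77 in a donor, and lower still if the tube were underfilled.

Nothing later in the assay removes this bias. Our 1/200 dilution makes chemical interference from either anticoagulant unlikely, but it preserves the ratio between the samples. Duplicates, standards and randomization simply help us measure that ratio accurately. With sixty people per group, we could well obtain a significant difference, in exactly the direction we were looking for, and mistake it for a feature of inactive lupus.

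We should therefore collect both groups into the same type of EDTA tube and process them alike. If we had to use ACD-A samples, we could correct approximately from fill volume and haematocrit, checking the correction by drawing some volunteers into both tubes.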